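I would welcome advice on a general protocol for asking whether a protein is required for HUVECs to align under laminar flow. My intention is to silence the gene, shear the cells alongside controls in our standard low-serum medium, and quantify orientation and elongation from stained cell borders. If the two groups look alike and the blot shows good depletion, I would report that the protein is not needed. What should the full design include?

Above all, it should include two basal media. A good blot cannot make a negative result general: VEGFR2 depletion impairs HUVEC alignment and elongation in M199, yet impairs neither in EBM-2 at the same serum level. Tie-2 depletion impairs them in both. You have to find out how your target behaves.

Take control and depleted cells from one donor, and transfer them to EBM-2 or M199 four hours before shear. Supplement each only with 2% fetal bovine serum and 1% penicillin/streptomycin. Run all four combinations for 24 hours at 15 dyn/cm², with Tie-2 siRNA as a positive control. Check depletion and monolayer continuity separately for each medium.

Derive orientation and elongation from ellipses fitted to VE-cadherin borders, using upwards of 500 cells in five or more fields per channel. Then test the interaction between siRNA and medium.

Where the media disagree, call the effect medium-dependent and pursue it in the one that shows it. Where both are negative, report no effect in those media at that shear, noting that leftover protein could still contribute.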